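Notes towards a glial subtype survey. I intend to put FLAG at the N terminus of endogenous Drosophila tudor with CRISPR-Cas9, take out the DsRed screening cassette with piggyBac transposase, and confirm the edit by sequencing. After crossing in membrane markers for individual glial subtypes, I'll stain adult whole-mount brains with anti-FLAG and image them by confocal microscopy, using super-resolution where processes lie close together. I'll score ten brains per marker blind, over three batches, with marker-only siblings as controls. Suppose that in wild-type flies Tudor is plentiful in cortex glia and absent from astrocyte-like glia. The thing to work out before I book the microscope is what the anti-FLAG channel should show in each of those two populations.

Cortex glia should show clear anti-FLAG signal within their marked cell bodies and probably their processes, while astrocyte-like glia should look no brighter than the same cells in marker-only siblings.

The tag is at the endogenous locus, so the protein is made under tudor's own regulation. FLAG is small, and removing the DsRed cassette takes away the insertion most likely to disturb expression. There is little reason to expect the confirmed edit to change which cells contain Tudor.

The main imaging question is whether signal could be assigned to the wrong cell, since astrocyte-like cell bodies sit at the edge of the neuropil, next to cortex glia. Blur could put a little signal along that boundary, but it would not fill an astrocyte's cytoplasm or its branches inside the neuropil. The membrane markers and super-resolution imaging deal with those close contacts, and the siblings define antibody background. I expect positive cortex glia and negative astrocyte-like glia across all three batches, and can book the microscope as planned.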